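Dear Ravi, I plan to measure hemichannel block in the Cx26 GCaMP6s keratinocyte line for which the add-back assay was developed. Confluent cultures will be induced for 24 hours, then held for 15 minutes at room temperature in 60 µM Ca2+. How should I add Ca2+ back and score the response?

Dear Lena, leaky channels can kill cells, but your short induction takes care of that.

Any treatment that opens a channel might also impair the cell response that reports it. Here that takes excessive Ca2+ deprivation: 20 µM can remove the delayed wave, possibly intracellular amplification, on which the area largely depends. Your 60 µM for 15 minutes is the very condition under which this line keeps its wave, so proceed normally.

Record a 20-second baseline, raise Ca2+ to 2 mM, image for ten minutes, and finish with about 0.4 µM ionomycin. Divide the baseline-subtracted signal by the ionomycin peak and integrate from add-back until just before ionomycin. Compare blocked, unblocked and uninduced cultures, leaving your equilibration as it is.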